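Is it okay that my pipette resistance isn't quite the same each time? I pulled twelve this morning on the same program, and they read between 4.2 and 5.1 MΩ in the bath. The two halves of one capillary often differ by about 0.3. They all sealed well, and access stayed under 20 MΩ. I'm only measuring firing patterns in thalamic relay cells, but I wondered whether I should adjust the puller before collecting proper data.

Yes, that's normal, and I'd leave the puller alone. A range of 4.2 to 5.1 MΩ suits thalamic relay cells, and the two halves of a capillary often differ slightly because the heating and pull are never perfectly symmetrical. With good seals and access under 20 MΩ, you're ready to collect data.

For firing patterns, these matter more:

- Balance the bridge in each cell and recheck it periodically, excluding cells whose access changes by more than about 20%.
- Start steps from a consistent voltage, since relay cells fire tonically near -60 mV and burst from around -75 mV.
- Run the protocol at a similar time after break-in, because dialysis can alter firing.

Revisit the program if resistances drift outside roughly 3 to 6 MΩ or sealing gets harder.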